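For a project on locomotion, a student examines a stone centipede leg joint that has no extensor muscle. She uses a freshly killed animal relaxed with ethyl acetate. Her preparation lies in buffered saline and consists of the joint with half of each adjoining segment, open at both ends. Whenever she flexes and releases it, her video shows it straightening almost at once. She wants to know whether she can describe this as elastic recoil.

Begin with what can turn a released joint. With no extensor muscle and no outside push, the opening torque has two sources:

Opening torque = elastic torque + ΔP × dV/dθ.

Here ΔP is the internal pressure minus the bath pressure, and dV/dθ is the volume the joint gains per radian of opening. Movement alone reveals only that the sum is positive. To credit the first term, one must make the second negligible.

Removing the trunk is not always enough. In a whole leg with a narrow coxa, or basal segment, hemolymph can remain trapped. Flexion then raises ΔP, and the leg straightens hydraulically, as a detached millipede leg appears to do. It follows that a fair test of elasticity must give the fluid a free exit.

The student's preparation already does. It has no coxa, and both half-segments open into the bath. Displaced fluid simply flows out, ΔP is essentially zero, and the elastic term remains. Her ordinary reading is right, and she can proceed as planned.

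1. She keeps the piece submerged and holds one segment without crushing it.
2. She bends the joint to a consistent angle and releases it cleanly.
3. She counts the frames until it reaches its resting angle and divides by the frame rate to obtain the extension time.
4. She repeats this with other preparations and reports rapid passive extension supporting elastic recoil.
5. If she also wants to locate the spring, she cuts the ventral membrane while leaving the dorsal hinge whole. Loss of extension would implicate the membrane, although cutting can damage nearby tissue.

Her timings describe speed, so a value for stiffness would require torque measurements across angles. Her conclusion also applies to this joint in this species, and the living centipede may additionally use trunk pressure or push against the ground. Within those bounds, she can call the recoil elastic.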